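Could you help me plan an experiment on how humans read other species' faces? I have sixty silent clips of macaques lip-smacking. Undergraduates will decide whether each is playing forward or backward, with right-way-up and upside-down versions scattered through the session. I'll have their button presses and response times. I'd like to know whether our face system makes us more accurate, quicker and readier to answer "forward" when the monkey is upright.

Each button press will reflect both the evidence in the clip and a decision rule used in that particular session. For human talking faces, mixed sessions yield more "forward" answers and slightly faster responses to upright than inverted clips. Single-orientation blocks show no evident gap in either, yet retain the upright sensitivity advantage. Whether macaque clips behave likewise is open, and your session alone couldn't tell you.

Assign undergraduates from one pool either to your version or to a blocked one, in which half start upright and half inverted. Keep the sixty clips, trial totals and exclusions the same, because practice and sampling haven't been ruled out as causes of the human-face pattern. Balance playback direction within blocks and accept presses after playback.

For each student and orientation, take the inverse-normal transforms of the "forward" rates for forward and backward clips. Their difference is sensitivity, and their mean with its sign reversed is the criterion. Test version by orientation on criterion and log response time.

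Report sensitivity from both versions. Describe gaps that persist as not due to mixing alone, and gaps that reliably narrow as dependent on design.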